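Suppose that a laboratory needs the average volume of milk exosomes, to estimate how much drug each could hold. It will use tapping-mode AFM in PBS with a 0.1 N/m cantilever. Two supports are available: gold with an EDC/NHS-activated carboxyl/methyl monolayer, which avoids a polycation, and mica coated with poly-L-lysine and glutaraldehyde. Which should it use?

Begin by noticing that the measurement requires a pliable object to be held still. Whatever holds it may also reshape it, destroy it or let it escape. Arithmetic can allow for a change of shape at constant volume, but cannot recover objects that are gone.

The exosomes are the pliable objects here, and which support treats them better has to be learned by experiment. On limited evidence, the gold is the harsher one, probably because hydrophobic contact and direct amide bonds draw the membrane down. It also gives about half the volume-equivalent diameter, possibly through rupture or selective capture. The laboratory could thus underestimate capacity roughly eightfold.

The answer is the mica, which captures more vesicles and keeps them taller, and no volume correction makes the gold equivalent. Treat a freshly cleaved sheet with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer, allowing 30 minutes and a PBS rinse for each. From height H and tip-corrected diameter D, calculate (D²H)^(1/3) for about 100 particles, and compare these diameters with electron microscopy of the same stock.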